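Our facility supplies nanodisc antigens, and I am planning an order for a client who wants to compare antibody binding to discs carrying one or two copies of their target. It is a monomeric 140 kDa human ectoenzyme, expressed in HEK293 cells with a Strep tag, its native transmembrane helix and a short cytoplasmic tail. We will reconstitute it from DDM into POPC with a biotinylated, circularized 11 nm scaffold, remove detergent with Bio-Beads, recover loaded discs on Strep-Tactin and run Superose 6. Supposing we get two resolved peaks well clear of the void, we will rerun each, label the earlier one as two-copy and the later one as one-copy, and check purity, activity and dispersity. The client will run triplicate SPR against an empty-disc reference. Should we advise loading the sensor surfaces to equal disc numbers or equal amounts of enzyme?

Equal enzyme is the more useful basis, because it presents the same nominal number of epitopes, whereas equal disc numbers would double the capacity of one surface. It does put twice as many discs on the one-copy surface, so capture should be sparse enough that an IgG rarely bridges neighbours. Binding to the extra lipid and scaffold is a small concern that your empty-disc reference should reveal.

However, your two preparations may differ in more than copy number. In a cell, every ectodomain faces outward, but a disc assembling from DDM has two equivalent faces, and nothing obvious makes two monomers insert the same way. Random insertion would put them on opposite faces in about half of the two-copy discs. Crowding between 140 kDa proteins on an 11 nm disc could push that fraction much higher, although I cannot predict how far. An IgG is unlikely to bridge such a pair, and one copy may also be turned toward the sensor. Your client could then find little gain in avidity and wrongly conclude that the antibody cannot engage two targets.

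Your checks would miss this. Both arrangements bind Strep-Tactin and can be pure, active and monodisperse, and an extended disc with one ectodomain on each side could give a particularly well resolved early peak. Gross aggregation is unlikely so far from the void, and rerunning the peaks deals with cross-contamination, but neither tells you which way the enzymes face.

Would mixed orientation make either label wrong, though? The client has asked for one copy against two, so what matters for the order is whether a second copy reliably makes the particle larger. Each enzyme crosses the bilayer with a single helix, which displaces only a few lipids, while nearly all of its 140 kDa projects into solution. A second copy therefore leaves the disc much as it was and adds considerable bulk on whichever face it occupies. Both arrangements should elute ahead of one-copy discs. Orientation limits what the client can conclude from a small avidity gain, but it gives no reason to hold the material.

Go ahead as planned, labelling the earlier peak as two-copy and the later as one-copy. Advise equal amounts of enzyme, captured sparsely through the biotinylated scaffold. State on the data sheet that pairs may occupy the same or opposite faces, so that similar binding on the two surfaces is not taken as proof that an antibody cannot bridge neighbouring targets.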